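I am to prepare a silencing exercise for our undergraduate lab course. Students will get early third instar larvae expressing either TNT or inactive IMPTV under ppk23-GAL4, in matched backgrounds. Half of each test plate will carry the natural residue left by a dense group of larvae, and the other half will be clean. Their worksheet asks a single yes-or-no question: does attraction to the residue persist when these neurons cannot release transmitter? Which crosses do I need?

I'll set up just the two planned crosses, driver to UAS-TNT and driver to UAS-IMPTV.

The time to worry about IMPTV is when its score has to represent the full strength of normal behavior. Under R58F10-GAL4, with dilute synthetic pheromone, IMPTV larvae are less attracted than non-expressing larvae, and using them alone makes the total deficit look too small.

My students will use natural residue, a much more concentrated cue. On it, larvae expressing IMPTV under ppk23-GAL4 remain attracted, while TNT blocks attraction. The worksheet asks only whether attraction persists, so no answer depends on the exact normal level.

For each plate, students will calculate (larvae on residue − larvae on clean agar)/total larvae. They will then find each genotype's mean and the difference between them, with confidence intervals. Attraction in the IMPTV group and its loss in the TNT group shows that the loss requires active toxin.

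That answers their question, so IMPTV will be the course's control.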